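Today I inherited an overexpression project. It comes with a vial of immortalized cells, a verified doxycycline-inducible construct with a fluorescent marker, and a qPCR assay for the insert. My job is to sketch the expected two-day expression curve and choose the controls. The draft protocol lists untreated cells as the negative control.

The construct tells me only which regulators I am adding. Before drawing anything, I need to list those already in the host and find out what drives its immortalizing genes. A line made with Tet-Off, as HGrC1 was, may supply tTA. That would turn my insert on in the supposed negative control, even in tetracycline-free serum.

I will put a Tet-responsive reporter lacking rtTA into parental cells. Strong signal that falls with doxycycline would point to tTA. In that case my sketch should start high and stay roughly level, because the drug merely passes the promoter from tTA to rtTA. Their relative strength is unknown, so I will sample both conditions at 0, 24 and 48 hours, inspecting fluorescence and transgene Ct minus reference Ct before any rescaling.

With active tTA, I would compare several clones against marker-only controls selected the same way, or move to cumate if timing matters. Without it, I can draw the usual 10- to 100-fold rise.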